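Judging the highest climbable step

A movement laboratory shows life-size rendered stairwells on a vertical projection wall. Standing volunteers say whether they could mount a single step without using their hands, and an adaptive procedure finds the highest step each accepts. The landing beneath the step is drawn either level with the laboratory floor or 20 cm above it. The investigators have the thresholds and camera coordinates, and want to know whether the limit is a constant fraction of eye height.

A quick calculation could show the fraction changing when it is really constant. Subtracting 20 cm from camera height assumes that viewers feel their eyes to be level with the vanishing point. Their perceived eye level can lie well above or below it, and can climb with the landing, so they experience a smaller loss of height than was drawn. No standard correction covers every scene.

After the step judgments, present each stairwell again, keeping posture and viewing geometry unchanged and the step at one size. Have each volunteer place a thin horizontal line at their apparent eye level. Average six to ten settings per condition, half begun high and half low, with scenes in random order. A blank screen reveals biases unrelated to the stairwell.

Let h be the screen distance from that condition's step base to the mean setting, d the viewing distance, and D the simulated step distance. Subjective eye height is H = hD/d. Divide each threshold by its matching H.

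Report this ratio beside the geometric one, with confidence intervals on within-person changes. Evidence for subjective scaling is limited, so constancy must be tested.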